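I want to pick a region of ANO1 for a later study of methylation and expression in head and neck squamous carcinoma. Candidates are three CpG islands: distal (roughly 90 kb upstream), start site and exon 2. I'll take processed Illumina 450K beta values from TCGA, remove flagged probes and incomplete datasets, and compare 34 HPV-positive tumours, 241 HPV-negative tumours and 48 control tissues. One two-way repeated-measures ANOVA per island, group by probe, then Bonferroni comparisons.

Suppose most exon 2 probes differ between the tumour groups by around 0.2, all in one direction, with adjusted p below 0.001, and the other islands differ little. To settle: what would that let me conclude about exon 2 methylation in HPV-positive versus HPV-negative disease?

I could conclude that the exon 2 island is methylated differently in HPV-positive and HPV-negative tumours in this cohort, in the direction observed, and that it is the best of the three regions to take forward.

A beta difference of 0.2 is about 20 percentage points of methylation, which is substantial for bulk tumour tissue. Neighbouring probes are correlated, so they aren't independent replications, but their agreement makes a single faulty probe or underlying SNP an implausible explanation. With 34 and 241 tumours and adjusted p below 0.001, chance is also unlikely.

Could the array or the TCGA collection have produced the difference? That would need a bias that tracks HPV status and shifts most exon 2 probes by 0.2 while sparing the other two islands. Both groups were measured with the same probes and processed through the same pipeline, so probe chemistry affects them alike. Batch shifts in processed beta values are typically a few hundredths, well short of this effect. The tumours also come from many contributing centres, which makes one centre's handling an unlikely source. Neither concern changes my reading.

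The 48 controls will show which tumour group departs further from normal tissue, and in which direction. I'll choose exon 2 on the strength of its association with HPV status, and the later study will test whether its methylation tracks ANO1 expression.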